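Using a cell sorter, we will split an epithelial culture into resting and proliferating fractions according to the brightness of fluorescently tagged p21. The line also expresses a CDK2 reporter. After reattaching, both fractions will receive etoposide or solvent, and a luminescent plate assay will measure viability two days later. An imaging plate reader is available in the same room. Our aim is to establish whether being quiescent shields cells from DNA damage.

**Design amendment.** Sorting guarantees purity only on leaving the sorter. Etoposide can move much of the proliferating fraction into quiescence, and its luminescence will then blend two fates: survival = f × survival of converters + (1 − f) × survival of persistent cyclers, where f is the share converting. Similar readings from the two fractions could therefore conceal strong protection.

**Measurements.** Matched wells will be imaged about five times an hour, from reattachment through 48 hours of exposure, following CDK2 activity in founders and their progeny.

**Primary analysis.** Whatever tube they came from, lineages will be assigned to quiescent at dosing, quiescent later or continuously active. We will estimate f and each category's survival. The plate assay will be retained to show whether sorted state predicts viability.

**Timing control.** Early casualties have no chance to convert. A second analysis will start once conversion has largely finished, grouping living cells by their state then.

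**Corroboration.** Unsorted wild-type and p21-null cultures will receive etoposide or solvent. Greater drug-specific loss without p21 will count as supportive only, given its other functions. Long-term regrowth remains untested.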